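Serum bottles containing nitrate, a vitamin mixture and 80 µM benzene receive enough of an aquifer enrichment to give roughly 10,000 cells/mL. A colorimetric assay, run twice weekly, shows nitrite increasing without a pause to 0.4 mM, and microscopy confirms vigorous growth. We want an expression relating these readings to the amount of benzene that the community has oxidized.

Nitrite records every donor oxidized, so N = A + yB, where A comes from other donors, B is benzene consumed, and y is its net nitrite yield. Dividing by 15 assumes A = 0 and y = 15. After heavy dilution, however, nondegraders can grow first, apparently on vitamins, making A several tenths of a millimolar. Thus N = 0.4 mM is compatible with B = 0. When degradation starts, accumulation slows and y can fall severalfold below theory, so subtracting A is insufficient. Report probably little or no consumption, and obtain B by gas chromatography against uninoculated bottles, checking A in benzene-free ones.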